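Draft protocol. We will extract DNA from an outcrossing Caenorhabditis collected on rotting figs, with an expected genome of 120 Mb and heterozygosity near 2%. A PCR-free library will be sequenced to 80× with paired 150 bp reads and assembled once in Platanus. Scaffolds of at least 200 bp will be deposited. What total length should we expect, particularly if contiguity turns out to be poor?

Comments. The input contains two versions of nearly everything, and the output is meant to contain one. Software that must decide whether similar pieces are the same thing can err in quantity as well as in continuity, probably because versions that it cannot merge are each kept.

Here the versions are the worm's alleles. A contiguous assembly should approach 120 Mb, but a shattered one could reach roughly 180 Mb while lacking 5–10% of the true sequence. Those sizes rest on limited evidence, but you would risk depositing a genome that is both overstated and incomplete.

Expect fragmentation to bring redundant sequence, mostly in pieces of 200–1,000 bp. A single small parameter change can set it off, and discarding short pieces only conceals it. Please add these steps.

1. Estimate haploid size and heterozygosity from the k-mer spectrum of the raw reads.
2. Assemble with adjacent settings, such as k-mer steps of 1, 2 and 3. Distrust any run whose length falls sharply between the 200 bp and 1 kb cutoffs.
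3. Map the reads back, remove duplicates, call variants, and divide the SNP count by sequence length. Excess length with low depth and heterozygosity indicates expansion, since reads map to their own allele. Unusually deep, variable regions suggest collapse.
4. Deposit a contiguous assembly that agrees with both k-mer estimates.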